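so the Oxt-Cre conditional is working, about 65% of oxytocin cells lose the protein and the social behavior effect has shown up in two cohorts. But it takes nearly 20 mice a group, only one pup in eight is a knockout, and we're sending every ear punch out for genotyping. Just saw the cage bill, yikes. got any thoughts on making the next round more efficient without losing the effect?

Change the cross first. One in eight suggests you're mating Cre/+; fl/+ to fl/+. Use Cre/+; fl/fl males with Cre-negative fl/fl females and half the pups will be knockouts, the rest littermate controls. Twenty per group then takes about 40 pups instead of 160, or double both if you test one sex. You may already have the breeders, and carrying Cre through the father keeps the deletion from affecting maternal care. If knockout males mate poorly, Cre/+; fl/+ sires still give one in four.

That also cuts routine genotyping to one Cre PCR, which is cheap in house with a hot alkaline lysis. Check breeders and a sample of pups for the deleted allele to catch germline recombination. Genotype before weaning so you only house what you need, set up six to eight females together, and retire the breeders once the cohort is secure.

I'd keep the group size. Twenty is normal for social behavior, and 65% deletion with a replicated effect is a working model. A fl/null design might raise deletion, but it makes every cell heterozygous and would need revalidating. Run a power calculation on both cohorts before trimming numbers, and keep age, testing conditions and housing the same, especially the genotype mix per cage. If you haven't tested Cre-only mice yet, spend some of the savings there, since this cross won't produce them.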